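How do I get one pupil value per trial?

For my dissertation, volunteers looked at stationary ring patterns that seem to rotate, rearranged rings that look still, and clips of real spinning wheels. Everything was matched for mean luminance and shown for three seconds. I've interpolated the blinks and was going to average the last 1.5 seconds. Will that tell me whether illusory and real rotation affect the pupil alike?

Average all three seconds, relative to baseline. Categories can separate about 350-500 ms after onset, and illusions can cause a brief constriction. Your window would catch only the aftermath, which may resemble dilation to real motion.

Also fit a straight line over roughly 400-650 ms and compare slopes within volunteers, since a negative slope reveals a dip that averaging hides. That timing is thinly established, so check it in pilot traces.

The dip may be partly perceptual, but before claiming so, compare it against still-looking rings matched for contrast and spatial frequency.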